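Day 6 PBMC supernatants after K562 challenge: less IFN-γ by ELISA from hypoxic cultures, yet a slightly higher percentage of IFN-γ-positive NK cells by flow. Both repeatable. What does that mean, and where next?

My best bet is fewer NK cells in the hypoxic wells. Flow gives the fraction responding, while ELISA measures total accumulation, so both results can be right.

1. Check NK numbers first, since hypoxia limits expansion. Use counting beads, then challenge equal numbers of viable NK cells.
2. In low-dose IL-15, normoxic NK cells divide and tend to lose IFN-γ output, which may explain the flow result. Add a day 3 harvest, when suppression is clearer, and use a division dye to compare matched generations.
3. Each responder may make less. Compare IFN-γ median fluorescence among positive cells in your existing files.
4. Timing may differ, since a short stain can miss an earlier decline in production. Sample both readouts at 4, 8 and 24 hours, adding brefeldin A only to flow wells, for the last 3 to 4 hours.
5. T cells may contribute more in normoxia. Check the CD3-positive gate and no-target supernatants.

If the gap survives normalising to IFN-γ-positive NK numbers, repeat with purified NK cells, comparing lysates and supernatants to distinguish production from release.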